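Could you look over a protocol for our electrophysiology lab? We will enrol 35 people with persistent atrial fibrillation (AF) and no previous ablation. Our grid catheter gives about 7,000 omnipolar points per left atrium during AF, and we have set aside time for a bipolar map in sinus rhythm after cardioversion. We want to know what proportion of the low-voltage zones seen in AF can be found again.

Replace the sinus map with two paced bipolar maps, at 600 and 250 ms. Tissue can look healthy when activated slowly yet lose voltage near AF rates, so most zones missing from a slow map return on a fast one.

1. Map before ablation, starting at 600 ms because rapid pacing can restart AF. Pace the proximal coronary sinus throughout, with unchanged catheter and settings.
2. Accept only 1:1 capture, and pause if blood pressure drops. If 250 ms is unsustainable, use the fastest tolerated rate and analyse that patient separately.
3. Match your AF point density, pair points within 3 mm, and define low voltage as below 0.5 mV throughout.
4. Label AF zones fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if low at neither.
5. Report each class, then divide fixed plus functional zones by all AF zones tested at both rates.

That is your proportion. It measures reproducibility and does not establish fibrosis or a need for ablation.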